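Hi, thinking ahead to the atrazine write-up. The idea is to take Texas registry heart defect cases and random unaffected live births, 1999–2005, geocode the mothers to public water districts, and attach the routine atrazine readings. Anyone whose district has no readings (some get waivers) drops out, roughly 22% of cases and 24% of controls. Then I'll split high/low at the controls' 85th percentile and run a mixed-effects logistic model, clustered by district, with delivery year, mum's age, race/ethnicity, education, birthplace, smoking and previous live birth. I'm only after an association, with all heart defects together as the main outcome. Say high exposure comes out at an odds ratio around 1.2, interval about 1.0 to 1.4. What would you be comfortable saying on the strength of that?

The loss of nearly a quarter of the mothers deserves the first look, because waivers probably go to districts with little atrazine, so the missingness is not random. To bias the odds ratio, however, exclusion must depend on exposure differently in cases and controls. Here it follows district monitoring arrangements and removes similar shares of each. As a rough check, returning every excluded mother to the low group at the same cutoff would move a crude odds ratio of 1.20 to about 1.23. The exclusions mainly limit the population described.

District readings are also an imperfect measure of what a mother drank during early pregnancy, given seasonal peaks, house moves and bottled water. Because the readings were collected independently of outcome, this error is more likely to weaken an association than to create one.

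Finally, detection of mild heart defects can vary geographically, as can other agricultural exposures. A district random effect allows for clustering but does not remove differences that track atrazine. Explaining the whole estimate through detection would require about 20% more complete recording in high-exposure districts. That is possible, but nothing given points that way, and agricultural areas with less specialist access could just as well record fewer defects. This restricts a causal interpretation, which is not being claimed.

A comfortable statement would be: "Among Texas births in 1999–2005 in public water districts with monitoring data, residence in a district with atrazine above the controls' 85th percentile was associated with modestly higher adjusted odds of any heart defect (odds ratio about 1.2, interval 1.0 to 1.4)." The evidence is suggestive, with the interval running from essentially no difference to about 40% higher odds. It supports reporting a weak positive association, without establishing causation or an association with any particular defect.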